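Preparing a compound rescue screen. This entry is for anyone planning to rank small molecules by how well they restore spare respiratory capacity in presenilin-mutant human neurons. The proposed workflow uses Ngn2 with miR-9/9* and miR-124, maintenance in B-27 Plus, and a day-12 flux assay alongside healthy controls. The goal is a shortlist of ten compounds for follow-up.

1. Establish a deficit before dosing. In B-27 Plus, day-12 mutants can match controls, leaving nothing to rescue. A reduced-antioxidant recipe can separate them by then, but success varies among labs, so pilot it.

2. After five days of 2 µg/mL doxycycline, withdraw it and split every line between routine and test media, so that batch cannot explain a difference. The test medium is Neurobasal Plus, 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL BDNF, 20 ng/mL GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Refresh both every third day.

3. Assay on days 12 and 20 to find a usable window. Subtract non-mitochondrial consumption, then divide maximal by basal respiration. Count cells to catch harm to controls.

4. Repeat the pilot. Ranking compounds requires a dependable gap, whichever ingredient produces it.

5. Screen in the test medium if it consistently uncovers or increases the deficit with healthy controls. Otherwise, keep routine medium, and commit the library only once there is a gap to rescue.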